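A pharmacologist would naturally expect silence from a receptor carrying an "uncoupling" mutation. Yet an overexpressed β2 adrenergic receptor with such a change still gives a substantial calcium signal, probably because the cell amplifies the output of the few receptors reaching its surface.

Similarly, fibroblasts immortalised with the viral protein large T supposedly lack working p53, a damage-response regulator. Severe, sustained DNA damage still induces its target genes, probably because p53 is only restrained. In both cases, something weakened gets mistaken for something absent.

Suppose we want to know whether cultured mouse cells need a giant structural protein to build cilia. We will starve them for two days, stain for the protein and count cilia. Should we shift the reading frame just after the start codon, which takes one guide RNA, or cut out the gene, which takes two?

The frameshift, like the receptor mutation, leaves the machinery largely in place. If a little protein suffices, cilia will form and we will wrongly declare it dispensable.

Cut out the gene. An early frameshift can leave up to roughly a tenth of normal protein, probably by restarting translation downstream, even past many out-of-frame ATGs and with no peptides found by discovery mass spectrometry. How often this happens is unknown. Check the deleted locus, verify that the transcript is gone, and count cilia in that line. If you also make the frameshift, treat its faint staining as possibly real until it has been compared with this null.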